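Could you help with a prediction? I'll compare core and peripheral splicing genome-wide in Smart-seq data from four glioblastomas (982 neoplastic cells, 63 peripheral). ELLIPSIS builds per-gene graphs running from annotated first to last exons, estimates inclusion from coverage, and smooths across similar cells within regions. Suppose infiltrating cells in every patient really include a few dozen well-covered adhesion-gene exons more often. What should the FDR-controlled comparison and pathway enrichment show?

You should see many of those exons called as more included in peripheral cells, with cell adhesion and related terms enriched among the differentially spliced genes. Expect the larger shifts to pass FDR control and some subtle ones to be missed.

Good coverage makes the inclusion estimates informative, and smoothing within regions reduces noise without blending core and periphery. The 63 peripheral cells limit power, but a shift shared by every patient is the favourable case. A few dozen exons concentrated in adhesion genes should give clear enrichment against a background of genes with enough coverage to be tested.

Glioblastomas can carry fusions, which break the assumption that a transcript runs between one gene's annotated ends. To distort this result, though, they would have to affect many genes and differ consistently between regions. Expressed fusions typically involve a handful of genes, mostly differ between patients, and, when clonal, occur in both core and periphery. They might produce an isolated odd call, but would neither create nor erase the adhesion signal.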